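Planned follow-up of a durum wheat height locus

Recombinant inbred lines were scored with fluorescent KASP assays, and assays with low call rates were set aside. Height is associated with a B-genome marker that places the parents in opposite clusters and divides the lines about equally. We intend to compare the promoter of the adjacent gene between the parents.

We will first establish that each parent has the B copy. If it is absent, KASP primers may amplify the A homoeologue and create a convincing second cluster, so balanced segregation is insufficient evidence.

Rejected assays will be arranged by physical position and examined for joint failure in one parent and the same lines. Both parents will also be sequenced across an amplicon shared by A and B that contains distinguishing bases. Two peaks at these sites support presence, and A peaks alone suggest loss. Promoter comparison will depend on finding B in both parents.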